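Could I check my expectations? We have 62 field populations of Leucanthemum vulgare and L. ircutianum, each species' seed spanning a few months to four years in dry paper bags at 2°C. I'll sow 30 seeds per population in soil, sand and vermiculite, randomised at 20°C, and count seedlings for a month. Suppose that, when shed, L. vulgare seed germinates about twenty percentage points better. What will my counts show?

Besides species, what differs between these seed lots is age, so I wonder whether lost viability could create or hide a gap. Both species span the same range, but ageing would only cancel if their age distributions and rates of decline were similar. To erase twenty points, L. vulgare would have to lose about twenty points more than its close relative, averaged over all lots. These daisies have long-lived seed, and I'd expect only modest losses within four years when dry at 2°C, so that seems unlikely.

I also wonder about dormancy. If L. ircutianum germinates less when shed because it is more dormant, after-ripening in storage could let it catch up, even with perfectly matched ages. But oxeye daisies generally have little primary dormancy, and after-ripening is slow in the cold. I'd expect slight narrowing at most.

So I expect your counts to show L. vulgare ahead by roughly twenty percentage points, or about six more seedlings per 30 seeds, with considerable scatter and overlap among populations. The oldest lots may be a little lower in both species. Including collection year in the analysis would show any such drift, but I'd sow as planned.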